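Dear Ines,

Can a handle change the thing it holds? The enzyme ProcM closes rings in peptides, yet it can leave one unclosed when it carries a FLAG tag, possibly because of the tag's dense charge. With a more neutral tag, the ring forms. What looked like the enzyme's own character depended on a few residues added for detection.

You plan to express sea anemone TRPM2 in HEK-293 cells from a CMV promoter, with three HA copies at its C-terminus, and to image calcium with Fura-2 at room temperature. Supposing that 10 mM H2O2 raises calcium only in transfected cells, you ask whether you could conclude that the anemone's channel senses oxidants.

You too would be crediting a natural protein with behaviour seen only in a tagged system, and added residues can disturb working contacts. Your channel corresponds to the peptide, and the HA repeats to FLAG.

The analogy can't supply the direction, though. In human TRPM2, triple HA nearly abolishes the peroxide response and strongly reduces ADP-ribose currents despite surface delivery, probably by disturbing the terminal NUDT9H domain. The anemone channel opens without that domain, and triple HA gives it a peroxide response that the wild type lacks. You could report a sensor of your own making.

Put a stop codon immediately after the first HA copy. This largely restores the human channel and reduces the anemone's artificial response. Then test both peroxide and ADP-ribose on tagged, untagged and mock-transfected cells, and base your claim on the untagged channel.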